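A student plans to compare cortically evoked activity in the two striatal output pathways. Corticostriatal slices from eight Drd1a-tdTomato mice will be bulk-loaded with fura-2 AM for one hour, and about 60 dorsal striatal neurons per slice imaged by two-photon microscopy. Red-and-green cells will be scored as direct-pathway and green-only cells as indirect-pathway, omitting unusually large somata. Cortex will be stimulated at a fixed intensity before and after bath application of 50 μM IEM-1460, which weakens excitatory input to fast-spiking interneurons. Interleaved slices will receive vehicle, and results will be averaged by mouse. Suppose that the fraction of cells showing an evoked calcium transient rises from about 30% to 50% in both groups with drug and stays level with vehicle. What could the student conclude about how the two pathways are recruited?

A prompt somatic fura-2 transient mainly reports spiking, so I read the responding fraction as the share of cells driven past threshold. Green-only just means loaded and not red, which makes me wonder about fast-spiking interneurons in that group. They are roughly 1% of striatal neurons, or about 2% of the non-red ones. That is far too few to produce a 20-point rise, and the drug should make them respond less.

Astrocytes also take up the dye and could dilute the green-only fraction, but their small somata and slow signals help distinguish them. If indirect-pathway neurons were unaffected, I would expect that group to stay near 30% while the red group rose. Contaminants would have to be numerous and newly responsive to fake the matching increase. The level vehicle response also argues against drift.

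I think the student can conclude that, at this stimulus intensity, cortex recruits the two pathways about equally and IEM-1460 increases recruitment similarly in both. This supports fast-spiking interneurons providing feedforward restraint on both pathways, with no evident preference. It does not establish identical inhibitory synaptic strengths or spike counts, since cells were scored only as responding or silent.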